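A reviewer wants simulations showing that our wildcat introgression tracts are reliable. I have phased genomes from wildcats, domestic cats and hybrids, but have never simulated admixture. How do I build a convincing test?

Build artificial hybrids by splicing your real phased haplotypes, so every tract's origin is known. Haptools simgenotype does this given a recombination map, admixture proportions and generation count. Use your least admixed wildcats and domestic cats as founders, and exclude them and their relatives from the reference panel, or accuracy will be inflated.

Try 5%, 20% and 50% domestic ancestry at 2, 5, 20 and 50 generations, with 50 individuals each. Include unadmixed controls to measure false positives. Add realistic genotyping error, rephase, and run your unchanged pipeline.

Report precision, recall and boundary error by tract length, then show what fraction of your real tracts exceed the length where precision reaches 95%.

If clean wildcats are scarce, or the reviewer suspects incomplete lineage sorting, simulate the founders with msprime instead.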